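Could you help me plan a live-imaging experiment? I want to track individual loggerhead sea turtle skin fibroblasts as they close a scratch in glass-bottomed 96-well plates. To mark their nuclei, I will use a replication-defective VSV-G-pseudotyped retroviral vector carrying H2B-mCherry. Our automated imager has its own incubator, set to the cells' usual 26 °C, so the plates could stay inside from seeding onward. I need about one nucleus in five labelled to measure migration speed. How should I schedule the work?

Schedule one night outside the imager, at 37 °C, for the infection. Although these fibroblasts grow at 26 °C, this kind of vector transduces them poorly there. Leaving the plates in the instrument throughout could give you too few nuclei to track and make a good stock look faulty. At 37 °C, expect to reach roughly a third of the cells, which covers your needs.

1. Seed at 26 °C, sparsely enough that the cells will still be dividing when you add the vector. A standard retroviral vector needs dividing cells, so label them before growing the monolayer.

2. Reserve several wells for medium without vector, and seed matching vector-free wells on a second plate that will stay at 26 °C. Together, these let you judge recovery from the heat alone.

3. Working at biosafety level 2, add the vector and put the first plate in a 37 °C incubator for 12–20 hours. This is the step that matters most for your yield. The benefit is established for these cells, so you can skip a temperature pilot.

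4. Next morning, replace the medium on both plates and return the warmed one to 26 °C. Leave the imager at its present setting, since getting through one warm night does not mean the cells can live at 37 °C.

5. Over the following week, compare attachment and division in the warmed and unwarmed vector-free wells. You want to catch any lingering stress before it affects a migration measurement.

6. Count live cells with red nuclei as a fraction of all live cells, and confirm that each field offers enough to follow.

Once the warmed controls are dividing normally and the labelled wells are confluent, make the scratches and record the whole movie at 26 °C.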